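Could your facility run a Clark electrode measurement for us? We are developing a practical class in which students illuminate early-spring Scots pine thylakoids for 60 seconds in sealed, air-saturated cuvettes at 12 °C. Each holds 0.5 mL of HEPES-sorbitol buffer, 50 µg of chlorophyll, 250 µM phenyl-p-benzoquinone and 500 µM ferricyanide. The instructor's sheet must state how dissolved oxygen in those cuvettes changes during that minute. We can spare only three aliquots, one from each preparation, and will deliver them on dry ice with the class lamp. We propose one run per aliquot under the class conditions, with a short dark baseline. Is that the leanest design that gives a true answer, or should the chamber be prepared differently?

Your sheet needs the net oxygen change in a student's cuvette, so what matters is how our chamber differs from that cuvette. We could lower the starting oxygen with nitrogen to make evolution easier to see, but that would alter the quantity you want. Early-spring pine can have strongly suppressed photosystem II, and light-driven oxygen uptake may rival or exceed its output, even with acceptors present. Removing oxygen would weaken that uptake and could turn a true fall into a rise. Air saturation should therefore stay.

The reagents look sufficient. The quinone and ferricyanide together can support about 250 µM of oxygen evolution, whereas a rate of 50 µmol per milligram of chlorophyll per hour would yield about 83 µM in your minute. That much is unlikely to form troublesome bubbles so quickly. The dark baseline covers electrode consumption and steady drift, and three separate preparations give a reasonable check on direction and rough size.

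Freezing can damage water oxidation, but thylakoids stored for a class will presumably also be thawed before use, so dry ice adds little. Illumination matters in such a dense suspension, and sending your own lamp lets us reproduce it as part of the class conditions.

One error could affect all three runs equally and escape the dark baseline. Switching on the lamp may warm the temperature-sensitive electrode or disturb it directly, producing an apparent oxygen change. With a potentially small biological signal, that could decide the sign. Illuminating the mixture without thylakoids would reveal most of this, along with any quinone photochemistry, and costs no aliquot.

Keep your design: one run per aliquot, air-saturated and unpurged, under class conditions with a short dark baseline. We will add one illuminated blank containing buffer and both acceptors. Write the sheet from the corrected traces, even if oxygen stays level or falls. I am confident in the design, but would not promise a rise.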